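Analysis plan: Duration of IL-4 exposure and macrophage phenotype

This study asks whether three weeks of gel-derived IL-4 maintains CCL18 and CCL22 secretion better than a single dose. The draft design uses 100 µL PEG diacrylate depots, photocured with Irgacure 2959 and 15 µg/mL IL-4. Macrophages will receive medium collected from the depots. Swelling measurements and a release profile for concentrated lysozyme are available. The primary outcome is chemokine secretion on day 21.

The comparison requires depots that deliver active IL-4. Cytokine photocured at this concentration can be almost entirely lost, probably to radical reactions, even when concentrated lysozyme releases freely. A delivery failure would then be misread as evidence that prolonged exposure does nothing.

Fabrication will therefore be amended. Depots containing 10% polymer and 5% 3-sulfopropyl acrylate potassium salt, included to prolong release electrostatically, will be cured without protein. Following five days of washing, sterilisation and rinsing, each will absorb IL-4 from 500 µL at 2 µg/mL for 24 hours at 37 °C.

Exposure will be defined by ELISA of each complete medium collection. Uptake will equal offered mass minus mass remaining in soak and rinses, adjusted using a no-gel control. Fractional release will equal Σ(concentration × collected volume)/uptake.

Day-21 secretion will be compared between arms across independent cultures. The difference will be attributed to duration only if interval concentrations meet the cells' needs and late samples perform like concentration-matched fresh IL-4, with unloaded-depot medium as the baseline. Evidence for this formulation is limited to IL-4 in vitro, so conclusions will not extend to implants.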